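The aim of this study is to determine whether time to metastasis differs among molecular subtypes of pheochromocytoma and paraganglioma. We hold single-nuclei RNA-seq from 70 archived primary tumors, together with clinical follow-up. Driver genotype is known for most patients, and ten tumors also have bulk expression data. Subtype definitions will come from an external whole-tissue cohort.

The outcome comparison depends on correct labels, which we will derive from neoplastic nuclei only. Pooling all nuclei does not dependably reconstruct whole tissue, because sampling, nuclear yield and RNA content vary. Normal cells could move patients into the wrong group, blurring or distorting differences in metastasis.

We will first identify neoplastic nuclei from markers and inferred copy-number alterations, excluding immune, stromal, adjacent normal and diploid sustentacular cells. Their raw counts will be summed per tumor, without integration by patient, which could remove genotype differences. We will record the neoplastic fraction and prepare all-nuclei sums as a comparator.

Each set will be quantile-normalized to the reference's log-scale distribution. Every reference gene will be fitted against batch and genotype, with zero weight for ungenotyped samples and those dominated by normal tissue. Using our genotyped tumors, we will calculate mean(observed expression − reference expectation for that genotype) per gene and subtract it from all profiles in that set.

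We will retain the variable genes behind the reference clusters, imputing absent ones from the average of about 15 nearest bulk samples by cosine distance. Profiles will be centered consistently with the reference, projected into its fixed embedding, and labeled from neighboring samples.

Findings from other groups are mixed, so before opening the outcome data, the analyst must check which construction better recovers the ten bulk partners. Markers and centroid correlations will provide further checks. Genotype concordance will not count as independent confirmation.

Unless those pairs argue otherwise, discordant tumors will take the neoplastic label, and their normal populations will be examined. Tumors with few neoplastic nuclei will be resampled and left unassigned if unstable. Any cluster defined by adjacent normal tissue will be treated as contamination.

Finally, we will lock the labels and compare time to metastasis, reporting how many patients remained unassigned.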